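When the last step of a pathway runs out of room before the first does, you can take away a great deal at the top and see little change at the bottom. Consider US28, a receptor that signals without any ligand. Remove nine tenths of it, and about half of its chemical output remains, probably because very little receptor keeps the downstream enzymes almost fully occupied. You might decide that the receptor hardly matters. Any output near its maximum invites that mistake.

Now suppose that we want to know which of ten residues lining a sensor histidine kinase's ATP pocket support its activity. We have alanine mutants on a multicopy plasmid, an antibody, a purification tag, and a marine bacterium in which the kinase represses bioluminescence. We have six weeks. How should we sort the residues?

The tempting measurement sits at the far end of a relay, where a fraction of the normal input may do the whole job. Mutation weakens our kinase much as depletion weakened US28 signalling, and light is our compressed output. Dead mutants will shine, but severely impaired ones can stay dark, so we would count too few important residues.

Remember, then, that full repression doesn't establish full kinase activity. The antibody reports quantity, and replicates reduce noise, but neither measures catalysis. Screen with light, and treat every dark mutant as unresolved. Purify those, with wild type and a phosphoacceptor-histidine-to-alanine control, and follow autophosphorylation with [γ-32P]ATP, at least three times. Divide each linear slope, corrected for protein, by the wild-type slope. Half is a reasonable, if arbitrary, cutoff, provided that it lies outside wild-type variation. A mutant clearly below it marks an important residue, however dark its cells.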